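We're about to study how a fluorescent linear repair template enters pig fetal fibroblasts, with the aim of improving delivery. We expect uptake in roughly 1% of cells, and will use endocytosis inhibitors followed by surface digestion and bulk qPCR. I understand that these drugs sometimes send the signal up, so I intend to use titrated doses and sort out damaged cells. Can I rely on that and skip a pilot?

No. Increases can occur even at titrated doses, and sorting would help only if damaged cells carry the extra DNA. Membrane damage has not been shown to be the cause. Intact cells might take up more DNA or break down less, and those would pass straight through your gate.

The stakes justify a pilot in your fibroblasts. In tumor cells with a similar uptake frequency, some inhibitors lift the digested samples' signal about 5- to 30-fold, and a drug that lowers it in one cell type can raise it in another. From a 1% baseline, comparable loading of a few percent more cells is enough to bury a perfect block.

I would run it this way.

1. Set up dose series of several inhibitors for each pathway, plus vehicle. Incubate for 30 minutes at 37°C and wash.
2. Mix 500,000 cells with 0.1 μg of template in 500 μl of medium without additives. Keep them dark at room temperature for 30 minutes, then wash. Count fluorescent cells in a companion tube.
3. In another matched set, have an impermeant dye present throughout template exposure. Use flow cytometry to see how much template lies in dye-positive cells, with and without drug.
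4. Treat the qPCR samples with 10 μg/ml DNase and 10 mM MgCl2 for 10 minutes at 37°C, and wash twice. Follow with 20 μg/ml proteinase K for 30 minutes at 37°C, and wash twice again.
5. Extract DNA, amplify with template-specific primers against a pig genomic reference, and compare with the counts.

If dye-positive cells carry a lot of template, your sort is a sensible first attempt, as are weaker doses or different drugs. Measure again to see whether it helps. If they carry little and neither readout has gone up, move on to the full experiment. If they carry little but either readout is higher, strip and image the dye-negative fraction to distinguish bound from internal template.

Build your delivery work on routes that independent inhibitors reliably suppress, and keep any pathway with a large unexplained increase on the list still to be tested.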